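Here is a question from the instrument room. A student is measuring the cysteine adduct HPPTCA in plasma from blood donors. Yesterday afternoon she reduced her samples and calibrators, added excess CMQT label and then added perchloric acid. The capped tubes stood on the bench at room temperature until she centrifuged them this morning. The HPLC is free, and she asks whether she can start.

She should inject now and read the concentrations from her calibration line as usual. Timing causes trouble when extracts are injected soon after acidification, because leftover CMQT needs about five hours at room temperature to finish labelling HPPTCA. During that period, peak height depends on a vial's place in the queue. Her tubes, however, spent the whole night at room temperature with both acid and reagent present. Samples and calibrators have reached a plateau that lasts at least 48 hours, so further waiting would gain her nothing.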